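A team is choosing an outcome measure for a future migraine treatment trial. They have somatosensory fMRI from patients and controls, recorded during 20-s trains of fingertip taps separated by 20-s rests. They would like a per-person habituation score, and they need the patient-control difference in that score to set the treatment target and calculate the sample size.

The usual score is late response divided by early response, but this can separate groups that habituate identically.

To see why, let each tap contribute 1 for one second, then −u for three seconds. The first peak largely precedes the undershoots. With linear summation, the plateau scales with net area, 1 − 3u. Changing u from 0.20 to 0.14 moves that area from 0.40 to 0.58, raising the plateau about 45% with little change in the denominator. When tapping stops, the remaining undershoots appear as a measurable dip.

Therefore, take percent change from a recovered baseline at −4 to 0 s, and average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset) after onset. Compare all three between groups. If offsets may differ, compare plateaus in offset-matched subgroups and fit sustained ~ group + transient + offset.

Base a habituation target on the gap only if it persists where confidence intervals show comparable transients and offsets. Otherwise the trial might be sized to detect an undershoot difference. This model is qualitative and lightly tested, and adjustment can remove real effects, so report both estimates.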